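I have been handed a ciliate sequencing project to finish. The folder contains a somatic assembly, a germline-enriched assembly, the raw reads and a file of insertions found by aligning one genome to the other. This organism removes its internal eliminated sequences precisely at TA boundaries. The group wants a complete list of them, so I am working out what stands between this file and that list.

A quick list would omit IESs lying a few bases apart. They align as one insertion, and cutting between the outermost TAs removes retained sequence, so an exact-junction check discards both. I will therefore keep my rejects, add sites seen only as pileups of read-alignment ends, and try two deletions at each. I need two nearby somatic TAs whose spacer reappears between TAs inside the germline segment. Both pieces must be TA-bounded and of credible IES length, and removing them must restore the somatic sequence exactly. This test is unbenchmarked, so I will check spanning reads before finalizing anything.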